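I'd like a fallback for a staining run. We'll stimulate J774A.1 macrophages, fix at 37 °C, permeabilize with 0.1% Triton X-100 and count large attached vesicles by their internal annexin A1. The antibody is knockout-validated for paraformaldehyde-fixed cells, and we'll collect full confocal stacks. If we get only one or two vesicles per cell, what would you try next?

Most people would wonder whether the antibody tolerates fixation, but your validation covers that. I'd look at the point where something perched on a surface meets a dissolving agent. Such agents seldom stop at their assigned target, and exposed material yields early. People harvesting cells from heart tissue can see later yields collapse, probably because their protease also digests the dish's adhesive layer, and the tissue gets blamed.

For you, Triton is the agent and vesicles are the casualty. The macrophages will stay on the glass, inviting you to conclude that they barely responded.

Before altering the stimulus, weaken the permeabilization. Even fixed vesicles detach at 0.01% SDS plus 0.004% Triton, so use 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature. Follow with one gentle PBS wash, and keep detergent out of the block, antibodies and later washes. Allow for losing roughly half anyway, and state that your stained counts fall short of the original number.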